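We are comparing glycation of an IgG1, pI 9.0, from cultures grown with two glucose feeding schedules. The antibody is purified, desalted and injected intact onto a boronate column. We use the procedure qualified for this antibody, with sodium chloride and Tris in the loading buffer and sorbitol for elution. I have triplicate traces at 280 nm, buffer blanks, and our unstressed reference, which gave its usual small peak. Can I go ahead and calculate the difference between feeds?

Yes, keep your buffer and integrate as you normally would. Loading salt becomes a concern with an acidic protein, which carries a strong negative charge at the column's alkaline working pH. There, 250 mM ammonium acetate or added magnesium can encourage unglycated molecules to stick, possibly by screening their repulsion from the negatively charged ligand. With a pI of 9.0, your antibody has no such strong net negative charge. Antibodies may actually benefit from salt and from Tris as a shielding agent, and your reference is behaving normally under conditions qualified for it.

Subtract the blank from each trace and measure the flow-through and sorbitol peaks with consistent integration limits. Divide the sorbitol peak area by the sum of the two, then multiply by 100. Give the mean apparent glycation and its spread for each feed, with the reference value alongside. Repeat injections describe only the precision of the assay, so use independent cultures when judging whether the feeding schedule caused a difference.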